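What does a band prove about where its protein came from? Production of non-infectious virus-like particles is often judged by pelleting their structural protein, Gag, from culture fluid. A mutant that makes no recognisable particles can still give a strong band, probably because membrane scraps carrying aggregated Gag sediment too.

Iron assays are similarly undiscriminating. Treating magnetic nanoparticles with warm citric acid can convert much of their iron to forms that barely heat in an alternating field. Counting all the iron as particles makes them look like poor heaters. Both methods detect a substance without establishing its form.

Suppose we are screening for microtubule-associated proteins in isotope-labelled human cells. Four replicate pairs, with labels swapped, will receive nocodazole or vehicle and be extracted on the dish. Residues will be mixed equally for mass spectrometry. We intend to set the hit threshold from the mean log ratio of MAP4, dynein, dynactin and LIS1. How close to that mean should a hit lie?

This threshold assigns a mixed fraction to a single structure, so protein held elsewhere will be miscounted. Nuclei accompany our microtubules much as membrane scraps seem to accompany particles, and the drug, like the acid, changes where the measured substance resides. Nuclear gains would pull the benchmark towards zero or beyond, admitting unaffected proteins as hits.

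Three of these standards actually move the wrong way. Although nocodazole depletes tubulin, residual dynein, dynactin and LIS1 increase, along with BICD2, apparently by relocating to the nuclear envelope. Their ratios describe net redistribution. Instead, rank proteins by depletion in normalised log2(drug/vehicle), test sliding windows of ten for microtubule annotation, and cut off where enrichment disappears for ten consecutive windows. Keep rising proteins on a separate list, and image them before and after extraction.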